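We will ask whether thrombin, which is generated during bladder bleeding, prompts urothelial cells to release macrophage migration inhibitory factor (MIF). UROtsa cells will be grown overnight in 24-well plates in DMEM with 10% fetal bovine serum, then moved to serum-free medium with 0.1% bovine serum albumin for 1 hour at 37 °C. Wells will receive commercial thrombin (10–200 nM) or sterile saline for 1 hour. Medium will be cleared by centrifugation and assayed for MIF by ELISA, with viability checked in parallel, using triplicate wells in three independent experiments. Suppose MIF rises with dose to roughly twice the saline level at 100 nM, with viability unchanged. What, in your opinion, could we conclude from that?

Measuring a cytokine in culture medium works most simply for proteins that are made on demand and promptly secreted. MIF differs because it is stored ready-made in the cytoplasm. This makes release within an hour plausible, but also means that damaged cells can supply it. Leakage from a small percentage of cells could double a low baseline. However, the medium change and handling are shared with the saline wells, centrifugation removes detached cells, and viability is unchanged. Thrombin at these concentrations is a receptor agonist with little reason to lyse epithelial cells in an hour. Leakage is therefore an unlikely explanation, particularly if viability is measured by a sensitive membrane test such as lactate dehydrogenase release.

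The method also assumes that the added protein is the active ingredient. Endotoxin can release MIF, and any contamination would rise with the thrombin dose. Yet 100 nM thrombin is only about 3.7 µg/mL. Even at an assumed 0.1 to 1 endotoxin unit per microgram, the wells would receive roughly 0.04 to 0.4 ng/mL. Macrophages can respond to such amounts, but urothelial cells are generally much less sensitive, and serum-free medium largely removes the soluble CD14 and binding protein that assist recognition. A doubling within an hour would probably require a heavily contaminated stock, which nothing here suggests.

The absence of serum also removes most antithrombin and serum-derived MIF, while any background from the albumin is the same in every well.

The reasonable conclusion is that thrombin causes a dose-dependent release of MIF from UROtsa cells, about twofold at 100 nM, without detectable cell death and most likely from existing stores. This supports the proposed link with bladder bleeding, although it does not establish the response in an intact bladder or identify the receptor. Hirudin or active-site-blocked thrombin, followed by a PAR1 antagonist, would be the natural next steps for defining the mechanism.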